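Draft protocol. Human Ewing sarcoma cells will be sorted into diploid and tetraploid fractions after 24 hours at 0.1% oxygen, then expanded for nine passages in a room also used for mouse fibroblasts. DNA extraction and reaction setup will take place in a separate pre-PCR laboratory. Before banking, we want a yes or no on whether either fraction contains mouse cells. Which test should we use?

Comments. False positives from old amplicons come to mind first, but the separate laboratory addresses them. The plan also involves stressed cells being examined long after selection, when consequences of the stress may still be unfolding. Indeed, diploids sorted after severe hypoxia can develop nuclei as large as their tetraploid siblings' over this many passages, and yours may well do so.

That misleads an experiment only if its answer relies on those cells remaining diploid. Yours concerns species. A human cell that enlarges its nucleus, or even doubles its genome, gains no mouse DNA, so the ordinary test will serve.

1. Extract DNA from each fraction at banking.
2. Run species-specific PCR for mouse and human targets.
3. Include water, pure human DNA and human DNA spiked with a little mouse DNA.
4. If the controls behave, bank the fractions that give only the human product.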